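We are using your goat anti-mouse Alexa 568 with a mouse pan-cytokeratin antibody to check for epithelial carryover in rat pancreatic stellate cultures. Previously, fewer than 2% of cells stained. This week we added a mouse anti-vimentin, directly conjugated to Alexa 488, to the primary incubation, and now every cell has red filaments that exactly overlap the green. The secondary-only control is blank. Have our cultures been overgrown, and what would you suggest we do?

Overgrowth is very unlikely. The anti-mouse 568 is almost certainly binding your mouse anti-vimentin, which remains a mouse IgG despite its label. That explains the exact overlap and the blank secondary-only control.

Please stain sequentially on fresh coverslips. Apply the pan-cytokeratin, then the secondary, and wash well. Block the secondary's free binding sites with 5% normal mouse serum for 30 to 60 minutes, then add the vimentin-488 last.

To confirm the cause, stain one coverslip with vimentin-488 plus secondary, omitting cytokeratin. Red filaments that disappear when you also omit the secondary show cross-binding rather than bleed-through.

If overlap persists, use a rabbit anti-vimentin with a cross-adsorbed anti-rabbit 488. Meanwhile, your original cytokeratin-only stain will give you the true carryover figure.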